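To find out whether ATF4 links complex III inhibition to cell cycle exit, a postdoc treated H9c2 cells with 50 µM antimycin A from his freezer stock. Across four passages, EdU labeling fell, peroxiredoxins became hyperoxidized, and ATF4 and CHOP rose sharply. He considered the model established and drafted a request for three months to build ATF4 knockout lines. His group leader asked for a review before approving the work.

The knockouts should wait until the arrest has been reproduced with other lots of antimycin. Changing passage while keeping the stock simply repeats whatever is unusual about that stock. At 50 µM, one lot can stop H9c2 division while others barely slow it, and hyperoxidation does not tell them apart. Strong ATF4 and CHOP induction can accompany such lot-specific arrest, so even a successful knockout rescue might say little about complex III.

He should keep his present material and add two distinct lots, with at least two suppliers represented. Every experiment should include all three at several doses, plus vehicle and ideally myxothiazol, in a common serum batch, with later confirmation in another. He should measure oxygen consumption, EdU, Annexin V/7-AAD and doublings, calculated as log2(final nuclei/initial nuclei), keeping each lot's results separate. One blot should compare ATF4, CHOP and HO-1, although these provide only a qualitative warning.

Approval is justified if arrest accompanies respiratory blockade across lots. If cells divide through a sustained blockade with any lot, his premise needs revision.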